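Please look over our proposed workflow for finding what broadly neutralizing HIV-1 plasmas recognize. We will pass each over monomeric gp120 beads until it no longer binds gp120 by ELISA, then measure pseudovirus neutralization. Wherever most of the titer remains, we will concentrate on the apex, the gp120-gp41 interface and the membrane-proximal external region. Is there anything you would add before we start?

Your list for plasmas that keep their titer leaves out the N332 supersite. Some broad plasmas depend on its glycans and still neutralize well once the gp120 ELISA has gone blank. Your workflow would overlook that response.

Keep your three sites, and add single and double N332-supersite glycan knockouts, each beside its wild-type counterpart in TZM-bl cells. One sensible cutoff is a greater than 2-fold loss of ID50 in four or more backgrounds, with several subtypes represented if you can. Expect a few plasmas to resist mapping altogether.

Reports on depletion conflict between labs, so try a local check. Take a poorly depleted plasma and a virus pair showing that loss, and titrate the gp120-bead and control-bead fractions on both viruses. If the gp120-treated fraction still shows a gap above 2-fold, N332-dependent activity survived. If the gap closes and wild-type titer drops, gp120 removed it for that virus, and the rest belongs to other sites.

With either outcome, make the knockouts a standard step for every incoming plasma.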